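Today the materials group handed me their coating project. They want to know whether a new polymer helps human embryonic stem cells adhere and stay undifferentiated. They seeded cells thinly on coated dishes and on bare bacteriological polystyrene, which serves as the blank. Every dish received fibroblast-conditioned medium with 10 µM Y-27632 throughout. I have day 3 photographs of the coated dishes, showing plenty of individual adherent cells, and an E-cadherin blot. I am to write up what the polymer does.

A quick write-up would credit the polymer with attachment that the blank probably supports too. In conditioned medium with continuous 10 µM Y-27632, sparse human ES cells settle on untreated polystyrene and self-renew largely as individuals. The drug blocks ROCK, freeing myosin phosphatase to turn down myosin II, so junctions slacken. Why it also allows attachment is unresolved. I therefore cannot attribute either the sticking or the scattering to the coating yet.

My most important job is to compare coated and bare dishes in each medium. Bare plastic should hold cells in conditioned medium with the drug, hold few without the drug, and fail in mTeSR even with it. That last condition gives the polymer something to prove. Poly-D-lysine in mTeSR with 10 µM will be my positive attachment control. Matrigel in conditioned medium will be my colony control, since colonies persist there at that dose.

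I will dissociate with trypsin-EDTA, seed about 10,000 cells/cm², and maintain each assigned dose at every feed. On days 2–3, I will focus on the plastic and count attached cells, which should be compact with large nuclei. I will split every 3–4 days, because small clusters appear by about day 5.

The blot cannot tell me about junctions, as total E-cadherin can hold steady while they vanish. I will stain for Oct3/4 and E-cadherin, then divide the number of Oct3/4-positive cells with linear E-cadherin at shared borders by all Oct3/4-positive cells. This contact index needs about 50–100 cells in at least five areas, in three independent experiments.

Before calling the cells undifferentiated, I will confirm Oct3/4 and Nanog, three-germ-layer potential, and colony recovery on Matrigel without inhibitor. My expectations rest on one laboratory's qualitative account of attachment, so photographing our own blanks comes first.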